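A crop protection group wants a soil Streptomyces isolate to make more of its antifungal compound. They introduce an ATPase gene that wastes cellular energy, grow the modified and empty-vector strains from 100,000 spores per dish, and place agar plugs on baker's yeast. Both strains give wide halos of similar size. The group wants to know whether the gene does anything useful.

**1. Why might the control be so active?**
A crowded lawn can turn on production by itself, probably by exhausting nutrients. That would hide the benefit of draining ATP.

**2. How should the group retest?**
They should compare strains at roughly 1,000 viable spores per dish. Before rejecting the gene, they should also compare extracts by LC-MS, since matching halos can hide unequal production.

**3. Must this apply to their antifungal?**
No. Support is thin and varies between laboratories, so they should check whether control halos widen across 1,000, 10,000 and 100,000 spores.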